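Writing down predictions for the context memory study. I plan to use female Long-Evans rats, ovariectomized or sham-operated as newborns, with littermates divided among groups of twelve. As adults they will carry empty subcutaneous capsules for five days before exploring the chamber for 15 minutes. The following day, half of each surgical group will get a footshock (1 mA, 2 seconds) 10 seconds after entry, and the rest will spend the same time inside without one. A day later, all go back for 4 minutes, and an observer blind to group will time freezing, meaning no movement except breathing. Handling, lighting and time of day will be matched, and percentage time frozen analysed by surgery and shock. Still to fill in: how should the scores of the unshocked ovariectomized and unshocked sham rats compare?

The two unshocked groups should score about the same, with both near the floor, at roughly 0 to 10% of the test spent frozen.

Neither group has had anything aversive paired with the chamber. By the test they will have visited it twice without incident, and should spend most of the four minutes walking, sniffing, rearing and grooming.

Could ovariectomy make rats still enough to be scored as freezing anyway? Losing ovarian hormones can reduce activity, but to affect this measure it would have to produce sustained periods with no movement except breathing. A rat that walks less still sniffs, turns its head and shifts posture, and four minutes just after handling leaves little time to settle into sleep. Even a ten-point difference would require an extra 24 seconds of complete immobility per rat, which is unlikely here. Surgery, capsules and handling are common to both groups.

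I predict no meaningful effect of surgery without shock, giving a low, shared baseline against which to measure conditioned freezing in the shocked groups.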